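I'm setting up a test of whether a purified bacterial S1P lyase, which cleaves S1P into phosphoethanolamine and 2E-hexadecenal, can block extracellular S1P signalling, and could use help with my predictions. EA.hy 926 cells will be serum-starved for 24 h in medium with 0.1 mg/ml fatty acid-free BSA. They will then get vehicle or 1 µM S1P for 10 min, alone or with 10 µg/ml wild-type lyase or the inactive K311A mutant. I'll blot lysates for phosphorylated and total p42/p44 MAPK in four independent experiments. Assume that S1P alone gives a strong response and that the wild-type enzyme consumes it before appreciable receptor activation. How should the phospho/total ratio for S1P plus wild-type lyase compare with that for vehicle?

If the lyase destroys S1P before the receptors respond, MAPK phosphorylation should stay at baseline. What could undo that is a signal from the products, particularly 2E-hexadecenal, a reactive aldehyde that would be generated only in the wild-type arm.

Cleavage is one-to-one, however, so 1 µM S1P can yield at most 1 µM hexadecenal. S1P is potent because it binds receptors with nanomolar affinity, whereas stress signalling by aldehydes of this kind generally takes roughly tens of micromolar and chiefly involves stress kinases such as JNK. Some of the aldehyde will also bind BSA or be metabolised, and the exposure lasts only 10 minutes. It is very unlikely to move p42/p44 appreciably. Phosphoethanolamine is an ordinary metabolite and is negligible at 1 µM.

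The straightforward prediction holds. The phospho/total ratio for S1P plus wild-type lyase should be about the same as for vehicle, and well below the high ratios for S1P alone and S1P plus K311A.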